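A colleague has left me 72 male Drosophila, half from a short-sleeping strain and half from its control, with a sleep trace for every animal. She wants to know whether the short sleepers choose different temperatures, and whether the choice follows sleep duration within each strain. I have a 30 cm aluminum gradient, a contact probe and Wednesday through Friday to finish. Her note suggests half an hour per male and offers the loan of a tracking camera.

Cutting each trial to three minutes is what makes this work. One fly on its own has generally picked its place by then, and probing that spot once tells me about as much as waiting ten or twenty minutes. I can decline the camera.

Her half hour is a habit from group experiments. It would cost 36 hours, forcing me to test from morning to night, and later males would read warmer simply because of the hour. At three minutes plus two for retrieval and a gradient check, I get 24 males into two hours. Three sessions at the same mid-afternoon time cover all 72. I'll run twelve of each strain daily, in alternation, and log each reading against its sleep trace.

My one doubt is that the short wait has only modest support, all from wild-type flies. If the short sleepers walk slowly, they could need longer or get stranded in the cold. Before Wednesday, I'll compare 3, 10 and 20 minutes in siblings from both strains, and extend the trial only for drift big enough to blur a strain difference.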